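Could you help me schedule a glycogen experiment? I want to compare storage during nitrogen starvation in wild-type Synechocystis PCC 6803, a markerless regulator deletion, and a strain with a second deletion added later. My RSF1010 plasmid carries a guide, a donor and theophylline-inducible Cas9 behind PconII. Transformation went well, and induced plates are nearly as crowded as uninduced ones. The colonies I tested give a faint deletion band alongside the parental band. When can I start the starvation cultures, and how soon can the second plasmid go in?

Most people would restreak and keep the gentle promoter, since it transforms well. But little killing and mixed bands suggest too little induced Cas9 for about twenty chromosome copies. Remaining wild-type copies could mask your glycogen phenotype, so rebuild first.

1. Drive untagged Cas9 with Ptrc, its 5′ UTR, the constant region and riboswitch B, in that order. This combines strong output with low leak. Evidence covers few loci, so confirm heavy killing against a control lacking Cas9 expression.
2. Include your guide, donor arms of about 350 bp, and PnrsB driving LVA-tagged MazF.
3. Select without inducer. Suspend three fresh colonies separately to OD730 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline.
4. After 10–14 days, screen green colonies for complete loss of the parental allele. Restreak mixed ones on inducer.
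5. Cure on nickel, since RSF1010 otherwise persists. Expect a quarter to three quarters of colonies to lose it, and verify each.

Then introduce the second plasmid and repeat. Start starvation only with segregated, cured strains.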